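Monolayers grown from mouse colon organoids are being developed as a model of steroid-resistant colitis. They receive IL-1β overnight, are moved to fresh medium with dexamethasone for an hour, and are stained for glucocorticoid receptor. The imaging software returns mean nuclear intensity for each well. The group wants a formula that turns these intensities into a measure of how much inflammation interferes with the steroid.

Every intensity reflects two exposures: what the cells saw overnight and what surrounded them during the steroid hour. Let p and c equal 1 when cytokine is present in those respective periods, and 0 otherwise. Scaling the steroid-only signal to 100 gives

N = 100 + ap + bc + kpc.

Pretreatment alone yields 100 + a, co-treatment alone yields 100 + b, and continuous exposure yields 100 + a + b + k. Subtraction gives

k = (continuous − pretreatment only) − (co-treatment only − steroid only).

The present protocol fixes c at zero, so k disappears from every well, however many are imaged. Yet k can carry nearly the whole effect. In lung epithelial cells, expect a and b near zero, with continuous exposure about 30% below control. That guide rests on one line and needs checking in colon cells.

Therefore, add IL-1β again with the steroid, and run all four combinations with identical medium changes, plus vehicle and cytokine-only controls. Estimate k and its confidence interval across independent cultures. A negative k indicates more than additive inhibition.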